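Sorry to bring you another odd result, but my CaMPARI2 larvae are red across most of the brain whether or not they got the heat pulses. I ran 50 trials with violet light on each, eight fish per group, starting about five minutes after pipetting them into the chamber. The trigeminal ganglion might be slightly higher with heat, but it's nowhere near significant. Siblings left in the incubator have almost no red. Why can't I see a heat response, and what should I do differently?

Most likely, background conversion is burying the heat response. Five minutes after pipetting, larvae are still aroused, and 50 exposures accumulate that activity along with responses to the violet light itself. The incubator siblings show that the red arises during your procedure, but can't tell you which step is responsible.

I'd change these, in order:

- Let the fish settle in the chamber for at least 30 to 60 minutes, with steady temperature and lighting and no vibration.
- Cut the violet dose. Try 5, 10 and 20 trials, a minute or two apart, and keep the dose with the best heat-to-control contrast.
- Illuminate only during the calcium response. Measure temperature at the fish's position, since water lags the heater, and give about a second of light once it reaches roughly 34 to 36 °C. Give controls the same flow or switching noise.

For a quick diagnosis, run no-heat fish with 5 or 60 minutes of rest, each at 10 or 50 flashes. Improvement with rest implicates handling, while rested fish that remain red at 50 flashes implicate dose or light-driven activity.

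Use background-subtracted trigeminal red/green as your main readout, with one value per fish. If contrast stays weak and your heat pulses are brief, try starting the light 500 to 750 ms later, since CaMPARI2 can convert best after a short burst of firing has ended. That may not hold for heat, so compare both timings. If heat still does nothing, try mustard oil as a positive control. A clear response there points to your heat delivery or flash timing, while none points to conversion or imaging.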